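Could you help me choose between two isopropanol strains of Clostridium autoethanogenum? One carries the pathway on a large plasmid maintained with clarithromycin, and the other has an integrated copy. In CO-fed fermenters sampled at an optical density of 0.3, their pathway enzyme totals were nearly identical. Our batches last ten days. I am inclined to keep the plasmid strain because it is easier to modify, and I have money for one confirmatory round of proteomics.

Matching totals can arise because young cultures have had little time to diverge. Later, plasmid expression may fade even under clarithromycin, while an integrated copy may hold or rise.

Use your remaining round on early stationary phase. Locate each plateau from growth curves, repeat your earlier conditions with gas flowing, and harvest triplicates before density drops. Compare the late totals, then divide each by its early value. A ratio clearly below one indicates fading. Support for this predictor is limited, so let final isopropanol titers decide if they disagree.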